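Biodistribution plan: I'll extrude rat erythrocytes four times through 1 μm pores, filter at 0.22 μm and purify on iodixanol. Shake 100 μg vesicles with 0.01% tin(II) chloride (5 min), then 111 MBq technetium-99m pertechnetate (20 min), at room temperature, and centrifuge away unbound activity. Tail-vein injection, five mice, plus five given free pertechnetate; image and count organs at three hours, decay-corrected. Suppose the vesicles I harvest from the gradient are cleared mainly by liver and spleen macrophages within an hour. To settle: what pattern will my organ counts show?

Tin(II) reduces pertechnetate so that technetium binds to vesicle proteins, chiefly residual haemoglobin, much as in routine red-cell labelling. Bound activity follows the vesicles, while free pertechnetate behaves like iodide.

Could labelling alter the vesicles enough to redirect them? That would take substantial rupture or aggregation. The tin is only about 0.5 mM, the technetium amounts to roughly picomoles to tens of picomoles, and exposure lasts 25 minutes at room temperature. These are mild conditions, and modest changes in size or shape would still send the particles to the macrophages that already clear them.

By three hours, clearance should be essentially complete, with much of the label retained where it was taken up. The vesicle group will therefore show the largest share of the dose in liver, high activity per gram in both liver and spleen, and little in blood, muscle, thyroid or stomach. Kidneys and bladder may contain some released label. The pertechnetate group will instead show prominent thyroid, stomach and salivary activity, with urinary excretion and low liver and spleen counts.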